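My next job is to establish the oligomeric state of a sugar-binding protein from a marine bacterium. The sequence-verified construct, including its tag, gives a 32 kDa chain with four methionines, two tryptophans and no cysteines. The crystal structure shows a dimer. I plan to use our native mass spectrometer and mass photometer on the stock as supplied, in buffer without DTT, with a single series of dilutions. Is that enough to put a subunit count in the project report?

When would I need a second, reduced series? I would need it if subunits might be joined by a disulfide. Unreduced E. coli DE3 FabG is the case to remember: it is mostly hexamer, thanks to a bond requiring its Cys167, and DTT turns it into a mixture of dimers and tetramers. But my verified chain has no cysteine, even in the tag. It cannot form a disulfide, so a DTT comparison has nothing to test. I'm also measuring masses directly, so nothing rests on an elution position. The single series will do.

First, I'll exchange an aliquot into ammonium acetate near neutral pH and remeasure its concentration by absorbance at 280 nm, expressing it per subunit.

Second, I'll take a denatured spectrum to get the exact chain mass.

Third, I'll record native spectra at 0.15, 1, 5, 15 and 40 µM, keeping the source gentle enough to preserve complexes. I'll assign each charge-state series and divide its mass by the chain mass. A monomer should appear near 32 kDa, a dimer near 64 kDa and a tetramer near 128 kDa.

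Fourth, I'll calibrate the photometer, check a buffer blank and measure near 100 nM. The monomer falls below the instrument's limit of about 40 kDa, so I'll rely on the spectra for that species.

Fifth, I'll measure the diluted protein after one minute, after 30 minutes and the next morning. Subunits held together noncovalently can separate slowly, and this will show whether the proportions are still moving.

Finally, I'll list every species with the construct, buffer and concentration, noting that no reductant was present. If the proportions shift with concentration, I'll describe that shift instead of giving one number. I'll book both instruments and go ahead without DTT.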